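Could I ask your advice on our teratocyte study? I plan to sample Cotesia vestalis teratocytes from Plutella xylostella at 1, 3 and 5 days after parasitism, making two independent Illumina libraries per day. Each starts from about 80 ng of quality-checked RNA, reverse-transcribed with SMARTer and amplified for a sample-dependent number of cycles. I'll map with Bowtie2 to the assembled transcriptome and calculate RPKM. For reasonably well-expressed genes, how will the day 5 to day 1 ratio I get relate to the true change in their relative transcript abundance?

SMARTer and RPKM were developed largely on mammalian RNA. They rely on intact, polyadenylated transcripts and on each transcript being recovered with similar efficiency across samples. Teratocytes make ordinary polyadenylated insect mRNA, and 80 ng is ample. Fixed biases from length or base composition therefore largely cancel when a gene is compared with itself.

Unequal cycle numbers could spoil that cancellation. However, a transcript amplifying 5% less per cycle than average would shift by only about 15% over three extra cycles. A twofold error would take roughly fourteen extra cycles, which is implausible with equal inputs, provided amplification stops before the plateau.

Reading RPKM as expression per cell also assumes similar RNA content and composition. Teratocytes enlarge greatly and secrete heavily, so a few abundant transcripts could depress every other gene's share. That would be a real change in relative abundance, though, which is the quantity sought.

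For reasonably well-expressed genes, the day 5 to day 1 ratio should therefore approximate the true relative change in both direction and size. A true fourfold rise should read near fourfold, with errors of roughly tens of percent making small changes less certain. The ratio should not be read as a change in copies per cell.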